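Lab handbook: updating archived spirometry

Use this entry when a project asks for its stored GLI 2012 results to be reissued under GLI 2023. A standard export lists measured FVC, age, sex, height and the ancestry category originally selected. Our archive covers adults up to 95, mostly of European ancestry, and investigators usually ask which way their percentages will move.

The oldest records need attention, because GLI 2023 can predict more than any 2012 group there. Its fixed ancestry weights leave Europeans dominant in old age, a plausible but unproven reason for its flatter curve.

1. Compute both predictions for every record, since a refitted reference need not lie between its predecessors.
2. Flag European records whose prediction rises, because their percentages will drop. For FVC at average height, expect this beyond roughly 78 in women and 91 in men.
3. Rescale percentages by old prediction / new prediction and summarize flagged records separately, since younger adults' gains can hide their losses.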